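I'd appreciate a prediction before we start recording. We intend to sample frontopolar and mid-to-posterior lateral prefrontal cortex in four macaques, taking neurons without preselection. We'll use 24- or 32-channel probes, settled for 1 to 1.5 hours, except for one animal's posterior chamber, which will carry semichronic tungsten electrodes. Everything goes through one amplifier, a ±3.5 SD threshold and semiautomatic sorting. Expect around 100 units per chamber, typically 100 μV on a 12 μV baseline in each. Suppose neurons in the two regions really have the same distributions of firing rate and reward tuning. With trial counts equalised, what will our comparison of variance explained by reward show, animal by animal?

Variance explained depends on recording quality as well as tuning, because missed spikes and spikes from other neurons both dilute a unit's reward signal. The main concern is that poorer isolation in one region could imitate weaker coding, especially in the animal whose chambers carry different electrodes.

The stated numbers leave little room for this. A 12 μV baseline, taken as the noise SD, puts the threshold at 42 μV. A typical 100 μV spike is about 8.3 SD high and clears that threshold by nearly 5 SD, so it will almost never be missed. Noise crossings cluster near 42 μV and are readily sorted out. Smaller units will fare worse, but amplitude, noise and processing match across chambers, so that loss should be shared. Reducing explained variance by a quarter would require roughly a quarter of one region's spikes to be additionally lost, or comparably heavy contamination, and nothing here suggests either.

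The hardware could also affect which neurons are sampled and how stable they remain. Tungsten electrodes can favour active cells when advanced in search of spikes, while acute probes can drift. However, taking neurons without preselection limits the first effect, and settling for 1 to 1.5 hours limits the second. Drift would also mostly add modest variance unrelated to reward. Any remaining imbalance should be small beside sampling error: if the spread of explained variance across neurons is comparable to its mean, 100 units per chamber gives a standard error on the regional difference of roughly 14% of that mean.

The comparison should show similar distributions of reward-explained variance in the two regions in all four macaques, including the one with tungsten electrodes. Individual animals may show differences of roughly 10 to 30% of the mean through sampling alone, with no consistent direction. Equal trial counts also equalise the small upward bias in explained variance, so no systematic regional difference is expected.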